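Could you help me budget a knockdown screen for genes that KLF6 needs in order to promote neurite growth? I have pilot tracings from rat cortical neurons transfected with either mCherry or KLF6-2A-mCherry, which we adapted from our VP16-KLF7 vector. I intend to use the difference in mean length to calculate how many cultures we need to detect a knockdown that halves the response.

Your pilot difference arises from whatever activity KLF6 retains in that vector. Unlike its relative VP16-KLF7, KLF6 can lose most of its growth effect upstream of 2A-mCherry, leaving little for a knockdown to reduce.

Repeat the pilot before budgeting. Co-transfect one part separate EGFP plasmid with four parts untagged KLF6 or inert control plasmid, keeping total DNA equal, and trace the green neurons. Use that design for both the calculation and the screen. Evidence on the size of the loss is thin, so include your current construct to check it.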